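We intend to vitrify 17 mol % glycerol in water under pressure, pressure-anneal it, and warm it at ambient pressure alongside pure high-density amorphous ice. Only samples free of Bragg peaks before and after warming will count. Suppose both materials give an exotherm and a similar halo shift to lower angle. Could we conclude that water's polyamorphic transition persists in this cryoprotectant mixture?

Most referees would ask whether the heat comes from crystallization, which your Bragg-peak criterion answers. The weaker link is inferring a shared mechanism from a shared outcome. A glass holding pressure-induced density tends to expand and give out heat once its molecules can move, even when it has no other phase to enter.

Salt-rich LiCl glass can imitate water in this way, probably because it starts moving at almost water's transition temperature. Your mixture lies above the estimated 10–15 mol % limit for polyamorphism in glycerol solutions, so I'd suspect relaxation, and you might be announcing low-density ice that never formed. Published results are mixed, however, so measure before deciding.

That outcome would justify reporting the shift, provisionally attributed to relaxation on grounds of composition. To go further, ask whether the dense and expanded states soften at different temperatures. Heat just through the exotherm, anneal below the expanded glass's transition (30 minutes near 128 K is the LiCl starting point), cool and rescan. Treat dilute and concentrated glycerol samples identically. A large transition on rescanning proves little. If the first scan shows that same transition, matching the concentrated sample, with no separate lower one, and diffraction every 2 K drifts smoothly, write that the glass relaxes continuously toward its ambient-pressure structure.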